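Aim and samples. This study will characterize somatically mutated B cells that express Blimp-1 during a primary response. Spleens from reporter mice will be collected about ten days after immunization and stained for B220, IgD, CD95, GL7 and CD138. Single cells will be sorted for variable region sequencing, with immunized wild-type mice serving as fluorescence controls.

The natural first choice is to take reporter-positive cells from a GL7-high germinal center gate. That misses mutated cells, which apparently downregulate GL7 as Blimp-1 increases. We will instead plot GL7 against reporter intensity for all B220-positive, IgD-low, CD95-positive cells. GL7-positive cells will be retained whether dim or bright. Cells with little or no GL7 will be retained only if bright, because their dim counterparts are mostly germline. Conventional plasma cells will be excluded. As supporting evidence is limited, we will verify mutation in samples of both retained and excluded fractions.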